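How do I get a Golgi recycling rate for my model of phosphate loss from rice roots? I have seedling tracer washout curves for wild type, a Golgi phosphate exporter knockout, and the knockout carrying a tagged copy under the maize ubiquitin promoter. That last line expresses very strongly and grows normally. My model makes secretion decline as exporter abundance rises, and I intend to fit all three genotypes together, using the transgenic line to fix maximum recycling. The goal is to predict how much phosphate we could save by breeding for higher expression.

Leave the ubiquitin line out of that fit for now. Your model assumes that more exporter always means less loss, but loss can be high at both extremes. Heavy expression can give a few times wild-type efflux, probably through a small pool of exporter in the plasma membrane. Your fit would mistake that extra exit for poor recycling, and normal growth would give you no warning.

1. Establish rescue at native abundance, which matters most. Make at least two own-promoter lines in the knockout, quantify transcripts relative to wild type, and include your three current genotypes in every assay.
2. Give about two hours of tracer, follow with a cold wash, and collect the washout in unlabeled phosphate. Express it as released counts / (released counts + retained counts). Normal values in the new lines validate the tagged protein.
3. Follow sulfate or nitrate as well. If only phosphate loss rises, general membrane damage is unlikely.
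4. Search for the tag at the cell boundary, using an outline stain and matched microscope settings for weak and strong lines. A mostly Golgi pattern can conceal a faint surface pool.
5. Probe the secreted component with 100 micromolar brefeldin A and a vehicle control. Expect the knockout's excess to shrink. Do not equate the remainder with surface transport, because its lower sensitivity is only a prediction and the drug has wider trafficking effects.
6. Introduce the strong construct into wild type, with empty vector for comparison. Any added efflux there cannot come from failed rescue.

Estimate recycling from wild type, the knockout and the validated native-level lines. If the overexpressor shows a gain of function, give it a separate release term, marked as provisional because the mechanism is inferred. These data will not fix maximum recycling. The effect varies between transporters and its expression threshold is unknown, so measure lines with modest increases before forecasting a breeding benefit.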